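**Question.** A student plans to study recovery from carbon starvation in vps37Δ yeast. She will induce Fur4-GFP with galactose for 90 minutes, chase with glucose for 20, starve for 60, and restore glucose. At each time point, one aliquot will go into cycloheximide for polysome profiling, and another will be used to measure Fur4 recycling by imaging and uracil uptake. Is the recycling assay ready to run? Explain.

**Model answer.** An inhibitor included for one purpose can distort a second process in the same cells. Cycloheximide is a relevant example, since vps37Δ cells refed in its presence show no detectable return of Fur4 to the surface.

That effect requires the cells being assayed to encounter the drug. Here it touches only aliquots already withdrawn for polysomes. The main culture and the recycling samples are never exposed, and glucose repression limits new Fur4 synthesis.

The assay can go ahead as written. She should see surface fluorescence and uptake recover within an hour, and can interpret that recovery as recycling.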